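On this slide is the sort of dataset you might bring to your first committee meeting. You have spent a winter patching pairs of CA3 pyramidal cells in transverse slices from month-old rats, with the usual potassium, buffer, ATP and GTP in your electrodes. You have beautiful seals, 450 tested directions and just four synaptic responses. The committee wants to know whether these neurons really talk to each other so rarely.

Repeat the measurement with ATP and GTP left out, before you invoke biology or cut axons. You push solution into the slice as you approach, and those nucleotides may switch off the very synapses you came to count. Beautiful seals cannot tell you. Your 1% could really be four or five.

So alternate the two solutions across comparable slices, about five hundred directions each, watching for rundown. Take connections over directions, then the ratio between solutions, with uncertainty clustered by rat. The explanation is unproven and the effect may vary, which is why you run both.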